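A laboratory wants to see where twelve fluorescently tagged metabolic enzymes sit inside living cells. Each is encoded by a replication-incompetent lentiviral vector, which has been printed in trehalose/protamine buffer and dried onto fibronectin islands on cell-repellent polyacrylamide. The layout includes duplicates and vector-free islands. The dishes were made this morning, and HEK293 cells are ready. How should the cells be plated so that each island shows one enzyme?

Plate straight onto the dried array, with no rinse before or after attachment. Washing seems a sensible way to remove stray material, but it can increase mixing between islands. Undisturbed vector appears to stay largely where it was printed, transducing the cells that land there. A rinse may carry vector, or loosely attached cells bearing it, to the next island, making a mitochondrial enzyme seem nuclear in some cells.

Hold the dishes on ice and use them today, since freezing weakens transduction. Gently add cells in complete medium at about 40% confluence. Leave the dish still for 30 minutes at room temperature, then carry it smoothly to 37 °C and 5% CO₂ in the same medium. The repellent gel confines growth. Image after two to three days, before easily detached mounds form.

The evidence against rinsing is qualitative and comes from one laboratory, and the explanation is untested. Check your own contamination by dividing fluorescent cells by total cells on vector-free islands. Add a wash only if it beats unrinsed dishes from the same print run.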